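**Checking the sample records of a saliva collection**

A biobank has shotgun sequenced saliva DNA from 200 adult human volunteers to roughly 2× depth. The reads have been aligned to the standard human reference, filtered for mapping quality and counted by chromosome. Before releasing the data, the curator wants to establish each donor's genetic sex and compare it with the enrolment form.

Cutoffs for X-to-autosome coverage need resetting when a reference yields values well below 1.0 and 0.5, as the sheep assembly Oar_v4.0 does. These are human reads on the human reference, the setting for which the conventional cutoffs were developed, so apply them unchanged.

Calculate reads per base for each chromosome, and divide the X figure by each of the 22 autosomal figures. The mean ratio is Rx, and its confidence interval extends 1.96 × SD/√22 to either side. Report XX for intervals wholly above 0.80, XY for intervals wholly below 0.60, and undetermined otherwise.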